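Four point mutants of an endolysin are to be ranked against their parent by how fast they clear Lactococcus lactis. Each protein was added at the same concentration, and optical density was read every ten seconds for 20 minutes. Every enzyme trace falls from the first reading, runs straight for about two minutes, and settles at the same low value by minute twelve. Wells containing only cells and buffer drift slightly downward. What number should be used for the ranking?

Turbidity roughly tracks intact cells, so OD ≈ b + kN, where b is background and N is cell density. Differentiating gives −dN/dt ≈ −(dOD/dt)/k, making the downward slope proportional to lysis rate.

Early slopes mislead when an impaired enzyme lags, sometimes beyond an hour, before lysing rapidly. That calls for recording at least three hours and reporting lag and maximal rate separately. Here, however, every trace falls immediately and finishes within the run. Fit a line to each initial straight stretch, subtract the buffer slope, and rank the magnitudes as usual.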